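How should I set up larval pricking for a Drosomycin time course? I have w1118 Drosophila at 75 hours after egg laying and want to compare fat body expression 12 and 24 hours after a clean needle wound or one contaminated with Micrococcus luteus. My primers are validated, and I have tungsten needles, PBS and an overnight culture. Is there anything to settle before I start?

Make the puncture under mineral oil. Larvae this age are pressurized, and in PBS their gut and fat body regularly burst out, ruining the tissue you want. Expect the same in bacterial suspension, so dip the infection group beforehand, at a piloted dose. The coating still infects under oil. Leave all larvae, including unwounded controls, in the oil on ice for ten minutes, then return them to food. This advice rests on bench experience without measured rates, so first check a small batch for protruding organs and overnight survival.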